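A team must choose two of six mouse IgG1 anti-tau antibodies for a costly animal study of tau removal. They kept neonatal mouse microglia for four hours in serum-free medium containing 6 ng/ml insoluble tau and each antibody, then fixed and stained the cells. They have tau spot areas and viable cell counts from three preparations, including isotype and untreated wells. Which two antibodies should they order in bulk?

A fixed cell shows the tau that entered minus the tau it degraded. In a simple model with constant uptake u and degradation constant k, dT/dt = u − kT, so T = (u/k)(1 − exp(−kt)).

Fcγ receptor engagement promotes lysosomal clearance, raising k, so T can fall even if u rises. Expect an effective IgG1 to leave roughly 0.3–0.7 of control staining. Without engagement, complexes apparently still enter but linger, giving about twice control. Ordering the brightest pair could therefore buy the worst clearers.

Estimate T by S, the above-background tau spot area per viable cell. Within each preparation, calculate R = S(candidate)/S(isotype), which cancels the shared staining scale. Rank by 1 − R across doses and preparations.

Reduced entry or a hidden epitope would also lower S, so test the leaders before ordering. Staining should rebound with a D265A variant and with bafilomycin A1, the latter tested with and without antibody. Check acidic delivery using pHrodo-labelled antibody, with and without tau.

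Order the two strongest confirmed lowerers. These magnitudes rest on limited culture evidence and do not establish benefit in animals.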